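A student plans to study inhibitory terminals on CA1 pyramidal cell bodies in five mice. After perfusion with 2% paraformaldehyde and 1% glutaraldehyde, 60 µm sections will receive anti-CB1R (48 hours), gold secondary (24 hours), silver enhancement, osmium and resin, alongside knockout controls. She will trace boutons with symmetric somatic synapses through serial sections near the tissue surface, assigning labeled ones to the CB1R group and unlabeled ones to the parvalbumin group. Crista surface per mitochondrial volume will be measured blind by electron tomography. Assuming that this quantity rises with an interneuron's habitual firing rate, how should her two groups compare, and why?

Symmetric synapses on CA1 pyramidal somata come overwhelmingly from two sources: CCK basket cells, whose boutons are rich in CB1R, and parvalbumin basket cells, whose boutons essentially lack it. The main risk is that missed CB1R boutons enter the unlabeled group. Glutaraldehyde can mask epitopes, antibodies penetrate poorly, osmium can remove some silver, and one thin section can miss the remaining particles. However, the receptor is abundant, sampling is near the surface, and serial sections give repeated chances of detection, while knockouts check for false labeling. Missed boutons and other cell types should be a small minority, which would narrow a difference without reversing it.

The mitochondria themselves stay inside their boutons, with cristae stabilized by glutaraldehyde and osmium. Dehydration causes shrinkage, and tomography underdetects some membrane orientations, but both groups share the same sections and should be affected similarly. The silver lies mainly at the plasma membrane, away from the cristae.

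The unlabeled, presumed parvalbumin boutons should therefore show more crista surface per mitochondrial volume than the CB1R boutons. Fast-spiking parvalbumin basket cells habitually fire more than regular-spiking CCK cells, and denser cristae accommodate more respiratory machinery to support ion pumping and vesicle recycling.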